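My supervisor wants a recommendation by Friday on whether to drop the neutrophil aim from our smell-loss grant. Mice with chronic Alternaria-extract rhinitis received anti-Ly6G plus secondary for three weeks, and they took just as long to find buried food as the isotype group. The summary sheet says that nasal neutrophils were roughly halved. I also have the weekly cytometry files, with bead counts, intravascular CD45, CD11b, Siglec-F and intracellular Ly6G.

Before advising that we abandon anything, I need to know which cells these mice actually lacked. "Halved" could describe a partial loss across the board, or the disappearance of Siglec-F+ neutrophils with plenty of Siglec-F− ones left behind. Long courses of this antibody pair can produce the second pattern. Reports are few and conflicting, so our files will have to settle it.

I'll take the CD11b+ Ly6G+ cells without intravascular label and separate them on Siglec-F. For both populations, week by week, I'll work out 100 × (1 − average treated count / average concurrent isotype count) and attach confidence intervals.

The recommendation follows from that. If only the Siglec-F+ cells stayed low, we have evidence against their being required for smell loss, but the others remain untested and I'll propose refocusing the aim on them. If both merely halved, or either rebounded before the food test, the survivors could still be responsible. I could justify dropping the whole aim only after a deep, lasting loss of both, which that summary makes unlikely.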